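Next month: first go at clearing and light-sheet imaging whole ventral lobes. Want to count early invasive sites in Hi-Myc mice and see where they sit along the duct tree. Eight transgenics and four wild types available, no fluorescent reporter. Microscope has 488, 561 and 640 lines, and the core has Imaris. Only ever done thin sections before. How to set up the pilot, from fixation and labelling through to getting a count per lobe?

I'd use iDISCO+ and include a basal cell marker. In Hi-Myc, cribriform PIN can lose nearly all its smooth muscle while keeping basal cells, so counting muscle gaps overestimates invasion. Start with two transgenics, ideally around six months, and one wild type.

- Perfuse with PBS, dissect lobes keeping the urethral end, and fix overnight in 4% PFA at 4°C.
- Follow the methanol pretreatment, peroxide bleaching, permeabilization and blocking steps. Test antibodies on methanol-treated frozen sections first.
- Use 488 for smooth muscle actin (check it exceeds autofluorescence), 561 for keratin 8 and 640 for basal keratin 5. Start near 1:200, allowing four to five days each for primaries and secondaries at 37°C. Directly conjugated actin antibody avoids anti-mouse background.
- Embed in agarose for handling, dehydrate, delipidate in dichloromethane and clear in dibenzyl ether. Confirm the microscope tolerates this, and use CUBIC if it's aqueous only.
- Image whole lobes at about 2 µm per pixel with 2 to 3 µm steps, checking central staining, especially keratin 5 in noninvasive ducts, then revisit candidates at higher resolution.
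- In Imaris, trace ducts with Filaments and mark foci manually with Spots, blinded. Count each connected focus once, recording branch order, distance from the urethra and lobe volume.

Report two counts per lobe: apparent microinvasion (buds entering stroma through muscle gaps, noting remaining basal cells) and unequivocal carcinoma (infiltrating glands with no basal cells).

Light-sheet imaging may miss sparse basal cells. Validate some candidates by returning cleared lobes to paraffin for H&E, laminin and p63, remembering that microinvasion can look less atypical than PIN. Use the wild types to gauge false positives before committing the remaining mice.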